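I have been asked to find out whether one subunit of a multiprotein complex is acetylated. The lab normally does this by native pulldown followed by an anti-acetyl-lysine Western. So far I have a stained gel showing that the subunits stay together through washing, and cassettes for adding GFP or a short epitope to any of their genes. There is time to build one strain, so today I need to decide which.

A blot reports the modification of the molecule I actually made, and a terminal tag can suppress that modification. If I tag my subunit, a blank could be my own doing, even with a small epitope and healthy cells. Many proteins may tolerate tags, but I cannot assume this one does.

My one strain will therefore carry the tag on a tightly bound partner whose fusion migrates well away from the target. I will purify the intact complex, confirm which band is the untagged target, and divide its acetyl signal by the amount of target recovered.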